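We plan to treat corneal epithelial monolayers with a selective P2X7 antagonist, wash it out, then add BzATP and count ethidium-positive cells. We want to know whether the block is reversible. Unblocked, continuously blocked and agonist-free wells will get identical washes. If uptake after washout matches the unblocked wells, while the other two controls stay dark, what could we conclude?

Many would worry that washing makes cells leaky, but your dark, equally washed controls would exclude that.

Your design does resemble a risky one, in which an easily achieved sign substitutes for full function, as when thawed stem cells look alive the next day but later fail to grow. With P2X7, cells can admit ethidium while excluding larger dyes, so counting them can exaggerate large-pore formation.

For that to mislead, though, your conclusion must depend on the harder function. Yours concerns whether a block lifts. These cells may well exclude larger dyes, but a response that vanishes with antagonist and returns after its removal shows reversibility whatever the width of the opening.

Run it with ethidium as planned. That result would let you report that inhibition of BzATP-evoked ethidium uptake reverses within your washout period.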